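It is tempting to call lung cells poor transporters when nanoparticles cross them slowly. But some cultures lie under deeper surface liquid, which possibly delays the particles' arrival. A measurement named for one property can partly reflect another.

**Exercise**

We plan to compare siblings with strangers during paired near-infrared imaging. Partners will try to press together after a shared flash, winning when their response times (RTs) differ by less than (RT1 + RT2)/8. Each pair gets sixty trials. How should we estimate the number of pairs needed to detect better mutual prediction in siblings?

**Solution**

Ask what else moves the outcome, since a group's advantage there will pass for ability. Like shallow liquid, hurried pressing can flatter performance: fast reactions are alike enough to win without coordination. If strangers race more, their wins could conceal a sibling advantage at any sample size.

First shrink the fast margins smoothly. Set A = (exp(RT) − 1)/2.5 below 1.6 s, otherwise A = RT, and reward raw gaps under (A1 + A2)/8. Warn players that responding quickly is harder, without disclosing formula or breakpoint. Results across labs are mixed, so test whether instructed racers now score below coordinating pairs. Then calculate sample size from between-pair variation in the revised game.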